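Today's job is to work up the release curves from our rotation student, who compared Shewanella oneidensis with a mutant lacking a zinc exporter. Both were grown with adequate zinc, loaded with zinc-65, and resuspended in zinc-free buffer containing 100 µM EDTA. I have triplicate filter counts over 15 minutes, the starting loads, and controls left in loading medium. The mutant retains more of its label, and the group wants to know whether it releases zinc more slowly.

I should fit these curves in the usual way and compare the strains directly. An exporter mutant does remind me that unlabeled zinc can be a harmful dose. Near a strain's inhibitory concentration, a zinc chase can overload cells, inhibit them and dilute their tracer, making label loss look slow.

But this buffer contains EDTA and no zinc. The chelator limits tracer uptake by binding it outside the cells, and there is no incoming metal to swell the internal pool. However sensitive the mutant is to zinc, this chase cannot overload it. I do not need a zinc tolerance series or extra total-metal measurements to rule that out.

I will fit C(t) = C0 × exp(−kt) to each replicate and calculate the initial rate as k × C0. I will check C0 against the measured load, since an overestimate inflates that rate. Then I will compare k and the fraction retained, alongside the controls. If the mutant's k is consistently lower, I will report that it releases zinc more slowly under these conditions.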